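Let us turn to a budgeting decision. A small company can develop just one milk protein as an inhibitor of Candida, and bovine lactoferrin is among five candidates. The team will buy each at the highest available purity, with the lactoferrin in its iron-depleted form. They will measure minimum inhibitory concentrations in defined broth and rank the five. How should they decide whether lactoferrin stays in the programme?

An inhibitory concentration for lactoferrin belongs to the product tested. Very pure material can require roughly eight times the dose of a dairy powder given the same iron depletion, which could easily reorder this ranking. Iron counts, since loading it in removes measurable activity, but the leftover difference has no established explanation.

So the team should put a second lactoferrin, ideally a proven inhibitor, on the same replicated plates. If both give measurable endpoints within ordinary scatter, they can record the lot and rank it.

If the two separate, they should test each as supplied, stripped and loaded. To strip, dialyse for a day against pH 3 citrate and a day against water. To load, allow an hour at pH 7.4 with ferric nitrilotriacetate, two irons per protein, then dialyse against water for two days. Measure protein again, and get saturation by ICP-MS, counting two sites per molecule. Assay them together. Does stripping bring the laggard level? That suggests iron. Does it still lag at equally low saturation? Then something else differs.

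Keep lactoferrin if a lot they can actually buy earns first place on measured potency.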